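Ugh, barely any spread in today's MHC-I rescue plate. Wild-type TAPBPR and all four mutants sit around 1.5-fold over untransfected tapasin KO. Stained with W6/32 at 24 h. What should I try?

I'd repeat at 48 hours, stain with the HLA-A2 antibody BB7.2 (assuming your cells carry A2, as 293s do), and gate on transfected cells. W6/32 pools all class I, including allotypes that respond poorly to TAPBPR, while untransfected cells and an early harvest shrink the shift further.

Before rerunning the mutants, set up one plate with empty vector, parental cells, tapasin and a wild-type TAPBPR titration. Try 5, 20, 100 and 400 ng per well of a 24-well plate, with 50 ng GFP plasmid and empty vector to 500 ng. Split each sample between both antibodies. If today's plate included a marker, regate it first.

Weak rescue with tapasin too points to transfection, staining or the cell line. If tapasin works and TAPBPR plateaus early, excess protein may be hiding differences, so compare mutants at a roughly half-maximal dose and matched expression. If empty vector also gives 1.5-fold, today's shift was just a transfection effect.

Check the construct too. With the native anchor and tail, even TN6, a mutant defective in binding folded MHC-I, can rescue A2, probably by chaperoning nascent molecules. If you're after editing, fuse the luminal domain to the HLA-G transmembrane domain so it reaches the surface, and include TN6 in that format. If that falls to near empty vector while wild type and your mutants rescue, they may simply be normal for rescue. They could still differ in editing, so in that case, or if the window stays narrow, switch to fluorescent peptide loading with surface-targeted TAPBPR.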